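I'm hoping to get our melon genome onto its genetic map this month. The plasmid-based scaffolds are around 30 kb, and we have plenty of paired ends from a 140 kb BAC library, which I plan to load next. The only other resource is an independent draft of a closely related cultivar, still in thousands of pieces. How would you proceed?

Use that draft first. Your BACs jump four or five scaffolds, so even plentiful pairs can thread neighbors into separate, overlapping chains and inflate the assembly. The draft, however fragmented, should span many of your breaks.

Confirm collinearity with your map, align the assemblies, and keep unique anchors. Connect scaffolds that follow one another on a single draft piece, with two supporting observations each. Let the draft set order and orientation while every base remains yours. Only then load the BACs, anchor to the map, and check total span against genome size.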